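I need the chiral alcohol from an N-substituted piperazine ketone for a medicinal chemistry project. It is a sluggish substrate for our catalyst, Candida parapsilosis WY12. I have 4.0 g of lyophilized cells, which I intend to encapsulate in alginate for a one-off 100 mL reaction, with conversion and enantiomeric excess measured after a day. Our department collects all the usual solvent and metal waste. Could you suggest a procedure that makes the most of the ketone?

Set your beads in zinc chloride and use them fresh. Most alginate protocols call for calcium chloride, but with WY12 and slow piperazine ketones, that leaves one-day conversion roughly 10–30 percentage points lower. A long soak in zinc may sound too harsh for the cells, yet the advantage is there after the full cure given below. The reason for it has not been established.

1. Warm 40 mL of water to 50 °C and stir in 0.8 g of sodium alginate for an hour. Allow it to cool.
2. Suspend your 4.0 g of cells in 20 mL of water, combine with the alginate, and keep stirring for a second hour.
3. Add the mixture dropwise to chilled 2% w/v zinc chloride, making beads of 1.5–2.0 mm diameter.
4. Hold them in that bath for 12 hours.
5. Drain them and wash with three 100 mL portions of 50 mM Tris, pH 7.5. Send the bath and washings to metal waste.
6. Prepare 100 mL of 25 mM Tris, pH 7.0, containing 1.0 mmol of ketone and 4 mL of isopropanol, and add 30 g of wet beads.
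7. Shake for 24 hours at 30 °C. Filter, extract, and measure conversion and enantiomeric excess.

Judge the beads on the piperazine ketone itself. An easy model compound ends up at nearly the same conversion with either metal, so it would suggest that the change was pointless. Also read the chromatogram before planning your purification, because the most stubborn ketones leave plenty of starting material even with zinc.

Apart from the waste, the price is durability. Zinc beads fade faster on reuse, which makes calcium preferable for many cycles on a ketone it handles well. You need only one run, so make this batch with zinc.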